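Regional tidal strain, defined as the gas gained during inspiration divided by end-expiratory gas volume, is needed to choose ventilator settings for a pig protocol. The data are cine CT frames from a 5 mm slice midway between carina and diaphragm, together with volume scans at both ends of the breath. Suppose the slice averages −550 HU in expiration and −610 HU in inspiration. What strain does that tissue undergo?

Begin with what density represents. For a mixture of air and water-like tissue, gas fraction is F = −HU/1000, and gas per unit tissue is F/(1 − F). If tissue and blood volume stay constant, then

strain = (Fi − Fe) / [Fe × (1 − Fi)],

where i and e denote inspiration and expiration. Both fractions must describe the same tissue, which direct substitution of the slice readings does not ensure.

Let z increase cranially, with the scan plane at zero. Tissue imaged in expiration moves caudally to −d. If inspiratory density has a local slope g, then Hi(−d) = Hi(0) − g × d. Subtracting expiratory density gives

tissue change = observed change − g × d.

The sign of g decides the outcome. Basal collapse might suggest that cranial tissue is better aerated, but only the nearest few millimetres enter the plane. In pigs at this level, density climbs towards the hila at around 3 HU/mm. The incoming tissue is denser, so both the fall and the strain are underestimated.

To apply this result, take these steps.

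1. Image three contiguous slices at once during uninterrupted ventilation.
2. Exclude large airways and vessels uniformly, then regress inspiratory density on z to find g.
3. Obtain d by deformable registration of the volumes, inspecting the alignment. Repeat for each PEEP and ventral-to-dorsal band.
4. Subtract g × d from inspiratory density before calculating strain.
5. Verify the adjustment against the difference between tracked and stationary regions in the volumes.

Assuming g = 3 HU/mm and d = 3 mm, −610 HU becomes −619 HU. Strain rises from 0.060/(0.550 × 0.390) = 0.28 to 0.069/(0.550 × 0.381) = 0.33. The raw readings would make the setting look gentler than it is.

The correction awaits direct validation, and evidence for the gradient is mixed across laboratories. Use your own measured g before choosing settings.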